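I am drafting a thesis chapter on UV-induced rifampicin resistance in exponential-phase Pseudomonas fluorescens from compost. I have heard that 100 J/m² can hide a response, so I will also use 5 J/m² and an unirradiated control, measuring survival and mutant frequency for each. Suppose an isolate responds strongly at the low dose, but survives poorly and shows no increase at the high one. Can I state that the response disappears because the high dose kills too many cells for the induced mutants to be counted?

You can offer that as one candidate explanation, but you cannot state it as the cause. The effect itself needs no qualification: in growing P. fluorescens, 100 J/m² understates or hides mutagenesis that 5 J/m² reveals. Your supposed result would fit the loss of mutants through killing, yet it would also fit heavily damaged survivors being less able to generate mutations. Poor survival accompanies both accounts, so your survival plates would not choose between them.

Run all three treatments on portions of the same culture, with at least three independent cultures. Report immediate survival alongside resistant cells per viable cell after regrowth, and give each frequency relative to the unirradiated portion. Include the raw colony counts so that readers can see how much each estimate rests on.

If the results come out as you suppose, write: "Induction was evident at 5 J/m² but undetectable at 100 J/m², possibly through depletion of mutants by killing or through reduced mutagenesis in the survivors." Then classify the isolate as UV-mutable on the strength of its low-dose response.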